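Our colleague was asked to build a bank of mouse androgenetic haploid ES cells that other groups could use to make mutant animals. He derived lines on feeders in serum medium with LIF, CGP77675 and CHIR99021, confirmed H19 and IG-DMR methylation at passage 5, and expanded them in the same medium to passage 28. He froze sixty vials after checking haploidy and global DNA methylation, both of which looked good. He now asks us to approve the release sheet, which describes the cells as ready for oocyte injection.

The release should wait, because the imprint results describe cells from more than twenty passages before freezing. During extended growth in serum, both regions tend to lose methylation despite these inhibitors, and recipients could get few pups. Neither haploidy nor global methylation detects this loss.

He should thaw a vial from each line and bisulfite-sequence both regions. Depleted lines need replacing, since a later medium change cannot be expected to restore imprints.

For the replacement bank, his starting conditions were right: zona-free blastocysts need supplemented DMEM with 15% FBS to give outgrowths that can be passaged. The correction comes one or two passages later, when he should abandon serum for 1:1 DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX. Feeders, antibiotics, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF stay throughout, with regular haploid sorting.

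Support for this schedule is limited to a few lines, so he should certify both regions at the passage actually banked. The sheet should also tell recipients to stay serum-free and retest every edited clone.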